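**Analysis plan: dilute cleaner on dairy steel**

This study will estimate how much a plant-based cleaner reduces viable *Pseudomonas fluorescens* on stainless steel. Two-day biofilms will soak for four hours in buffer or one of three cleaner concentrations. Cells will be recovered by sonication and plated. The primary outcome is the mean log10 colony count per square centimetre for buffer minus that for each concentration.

Sonication time will be fixed by a pilot covering all four arms. Stress can toughen *Streptococcus mutans* biofilms, and although that is only a possibility here, calibrating on buffer alone could leave treated cells clumped and inflate the log reduction.

At four increasing durations, we will image at least three fields per sample and calculate the area in objects larger than pairs over total cell area. Every arm will receive the shortest duration that disperses the most resistant arm. Reductions will be interpreted only if aggregation is uniformly low and that duration preserves control viability.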